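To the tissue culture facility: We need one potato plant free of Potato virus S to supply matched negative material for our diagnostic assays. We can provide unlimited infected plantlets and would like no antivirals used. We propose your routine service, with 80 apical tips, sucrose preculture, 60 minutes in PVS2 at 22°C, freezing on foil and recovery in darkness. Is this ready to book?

Thank you for the details. Our routine settings were chosen to lose as little living material as possible, while your order depends on losing every infected cell in a tip. Protection is unlikely to be that selective. The hour in PVS2 probably preserves virus-bearing cells at the edge of the meristem, so we would expect to send you a few dozen plants, all useless as negatives.

We suggest amending the booking to a much longer exposure, one that lets only 3–5% of tips regrow after freezing. Support for this is limited, but the gentler alternative of 90–120 minutes does not remove virus S. Nor does a shortened soak, or a long soak with the nitrogen omitted.

Please send material for a pilot at 120, 135 and 150 minutes. We will score true shoots, because many tips stay alive without ever making one. For the main run, send at least 240 tips, as only about one in 60 may give a clean plant. Release will require a negative RT-qPCR at three months and another after three months in the greenhouse.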